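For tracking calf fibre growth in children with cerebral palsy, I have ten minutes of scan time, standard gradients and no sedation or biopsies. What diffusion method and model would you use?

I would use stimulated echo DTI at four diffusion times and fit the random permeable barrier model to each muscle's radial diffusivity. Stimulated echoes let water diffuse far enough to sense fibre size without strong gradients, and the model allows for leaky membranes.

Start with times of about 40, 100, 200 and 400 ms, twelve directions, two averages and b around 400 to 500 s/mm², plus two low-b volumes per time. Use the shortest echo time available, good fat suppression and six to eight slices through the calf belly at roughly 3 × 3 × 8 mm. With a repetition time of 4 seconds, that takes about seven minutes, leaving room for a localiser and a quick Dixon scan for volume and fat fraction. Use the full b-matrix, because imaging gradients add appreciable weighting at long times.

Run each time as a separate short series, with the shortest and longest first, so an abandoned scan still gives you something. Position the child feet first, with a video and a parent nearby. Support the ankle at a comfortable angle that you can reproduce at every visit, since stretching changes fibre cross-section and can provoke spasm.

Denoise, register and discard volumes with twitch dropouts, then fit regional medians for soleus and each gastrocnemius head. Fix free diffusivity to a fraction of mean axial diffusivity at times above 50 ms, since the full value is probably too high and makes fibres look smaller. About 0.9 is a starting point for healthy adult legs, so calibrate your own from free fits to whole-calf radial curves. If fits remain unstable, constrain the membrane time scale, tau, around the whole-calf estimates. Treat the result as apparent diameter, and leave permeability uninterpreted, as it largely reflects these settings.

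Scan five to ten children twice before starting, because a year's growth may be no larger than the measurement error. Group trends will be more convincing than individual ones, especially with typically developing controls. Record botulinum toxin injections, casting and surgery, and time visits consistently around them.

If stimulated echoes are unavailable or the children cannot keep still, use a three to four minute spin echo DTI scan plus Dixon. Radial diffusivity then gives you a more robust, though less specific, marker of size.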